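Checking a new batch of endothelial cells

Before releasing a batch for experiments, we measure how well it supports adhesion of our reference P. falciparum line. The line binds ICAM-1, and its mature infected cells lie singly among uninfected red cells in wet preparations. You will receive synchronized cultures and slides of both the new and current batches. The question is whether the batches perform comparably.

1. Use the usual one-hour trophozoite assay, because this line forms no rosettes that could obstruct contact.
2. Wash both batches identically and compare bound infected cells per mm², including a nonbinding control to define background.
3. Reserve overnight coculture of unpurified rings, followed by an inverted gravity wash, for rosetting lines. Those aggregate when purified and adhere weakly, so they may need early contact and gentle handling. Reports on that alternative conflict, so validate it against the short assay if you ever need it.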